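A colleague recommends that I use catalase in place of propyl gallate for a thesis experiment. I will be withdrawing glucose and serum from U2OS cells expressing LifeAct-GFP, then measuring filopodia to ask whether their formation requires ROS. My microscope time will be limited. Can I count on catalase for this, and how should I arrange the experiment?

Yes, you can. Catalase in the medium strongly inhibits starvation-induced filopodia in U2OS cells, because the response depends on the H₂O₂ that the enzyme removes. Your colleague is also right to steer you away from propyl gallate. At 20 µM it gives starved cells additional filopodia without making them longer, and reading that as failed inhibition would lead you to the wrong answer about ROS. The cause of that increase remains open, but the following plan works regardless.

Plate enough LifeAct-GFP cells for six conditions, and stagger their start times so that each reaches the microscope after two hours of treatment.

For four conditions, wash the cells twice with PBS and switch to glucose-free DMEM supplemented with 20 mM HEPES and 5 mg/mL BSA. Leave the first without further additions, and include 60 µg/mL catalase in the second from the start. Give this pair priority in your booking, since your conclusion chiefly rests on it. Expect a large drop in filopodia formation with catalase.

Put an equal amount of heat-inactivated catalase in the third, so you can show that protein alone does not explain the drop. Restore glucose in the fourth while still leaving out serum, which lets you tell the two deprivations apart.

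Keep the last two conditions in complete medium. One is your untreated baseline. The other receives 0.2 mM H₂O₂ for two hours, which induces filopodia and shows that peroxide can stand in for starvation.

Acquire every condition with identical settings. Record how many filopodia each cell has and how long they are, and plot the two separately, since either can change by itself.

Leave propyl gallate out of the session. Make starvation with and without catalase the main panel of your thesis figure, and place the peroxide-treated fed cells beside it.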